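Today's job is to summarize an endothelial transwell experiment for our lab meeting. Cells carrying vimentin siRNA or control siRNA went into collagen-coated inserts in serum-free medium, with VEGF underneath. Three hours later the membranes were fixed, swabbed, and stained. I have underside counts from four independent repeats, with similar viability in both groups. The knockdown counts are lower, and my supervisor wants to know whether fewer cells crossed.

A quick reading could mistake poor anchoring for reduced crossing if this had run for a day or more, particularly with serum on top. Cells can then drop off the underside, and I would need to count the lower well too. But these had just three hours, starting in serum-free medium, which leaves little time to cross and then detach. I will use the underside counts as usual, compare knockdown with control within each repeat, and report a consistent decrease as fewer cells crossing.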